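Two dyes enter an alga, they turn up in different vesicles, and you announce two uptake routes. But load them together on ice before warming, and the difference may shrink. The cell wall probably just held one dye back longer.

Or you stir fungal threads with a radical that should amplify their magnetic resonance signal, see no gain, and blame the radical. Grind the two together and the gain appears, probably because the radical now gets near the wall polymers. In each case, an obstructed journey seems to masquerade as something else.

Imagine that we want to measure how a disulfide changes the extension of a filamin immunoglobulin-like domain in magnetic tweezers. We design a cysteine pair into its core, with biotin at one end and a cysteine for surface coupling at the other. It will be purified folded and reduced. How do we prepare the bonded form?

Our oxidant also has an obstacle to cross, and if little arrives, little reacts. For the dye or radical, read peroxide, and for the wall, read the folded sheets. We should suspect a low yield, which we might mistake for a failed design.

We can't grind a domain open, and a longer soak is unpromising: titin's buried pairs can remain mostly reduced after days in 0.3% peroxide, probably because the fold bars the way. Include 1 mM CuCl₂, though, and most close overnight. That is a fact about titin, and our starting point for filamin. So leave out reductants and EDTA, and compare peroxide with and without copper, both cold and at room temperature. Give each aliquot 20 mM TCEP on ice for 30–60 minutes, which should free the coupling cysteine and preserve a buried bond. Run size exclusion, check the mass for damage, and choose the condition giving the largest share of shortened steps.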